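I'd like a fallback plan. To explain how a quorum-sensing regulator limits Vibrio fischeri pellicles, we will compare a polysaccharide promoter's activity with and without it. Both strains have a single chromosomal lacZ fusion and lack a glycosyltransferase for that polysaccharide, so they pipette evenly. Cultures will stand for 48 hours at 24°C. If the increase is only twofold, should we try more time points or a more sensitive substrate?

Many people would first worry about plasmid copy number, but your chromosomal fusion removes that concern. I am more interested in the second mutation that both strains share. We tend to assume that anything common to both sides cancels, yet a background can enlarge or suppress the effect of the gene being tested. The stock ceh-17 worm mutant, for instance, seems to sleep normal amounts until outcrossing reveals the deficit its background was hiding.

Your glycosyltransferase deletion may work the other way. For one regulator and promoter in this species, a twofold rise with synthesis blocked becomes negligible with synthesis intact. Feedback is a possible, unproven explanation. By optimising your present assay, you could be polishing an effect that pellicles hardly show.

Your next experiment should include wild type and the regulator mutant with their matrix genes intact, beside your current pair. Keep all four static, homogenise whole cultures, and check that aliquots agree. Give fold changes and absolute differences for both backgrounds, resting your explanation on the intact one. If that pair barely differs, use deletions and reporters to examine other matrix components, such as cellulose, again reading the reporters in matrix-producing cells.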